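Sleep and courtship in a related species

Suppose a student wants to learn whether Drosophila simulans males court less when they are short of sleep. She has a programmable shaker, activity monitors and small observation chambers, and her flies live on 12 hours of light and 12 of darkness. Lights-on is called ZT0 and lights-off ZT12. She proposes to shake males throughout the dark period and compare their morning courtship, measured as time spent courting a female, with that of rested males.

One night seems the natural treatment, but it can give a misleading negative. In Canton-S males of D. melanogaster, ZT12-ZT0 shaking leaves courtship roughly intact. Delaying the same 12 hours to ZT16-ZT4 reduces it, and extending shaking to 16 hours impairs it severely.

For another species, the student should begin with three groups: unshaken, shaken ZT12-ZT0, and shaken ZT8-ZT0. She can deliver about 15 seconds of shaking per minute and give every group a ten-minute assay about 30 minutes after lights-on.

A longer schedule also delivers more shaking. To control for this, a 16-hour experiment includes males given the same total in a shorter window with the same end time, here ZT16-ZT0 at 30 seconds per minute. In Canton-S, such males lose less sleep and court much more.

The first comparison settles her design. If neither schedule lowers courtship, she confirms sleep loss and rebound against the previous day's matching hours before interpreting it. If overnight shaking lowers courtship, she keeps it. If only 16 hours does, she adopts that schedule with its matched control.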